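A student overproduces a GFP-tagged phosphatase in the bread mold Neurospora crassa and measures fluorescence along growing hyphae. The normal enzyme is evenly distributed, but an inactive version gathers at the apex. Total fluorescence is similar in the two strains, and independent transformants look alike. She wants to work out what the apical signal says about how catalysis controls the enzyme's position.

Both overproduced enzymes carry GFP, which in many variants self-associates weakly. Write apical signal as protein-driven accumulation plus tag-driven retention. Subtracting wild type from mutant cancels the second term only if it is equal in both. But it would depend on local concentration, which the mutation may raise despite equal totals. Every transformant repeats that inequality.

So change that term. Rebuild both enzymes with an unrelated monomeric tag, altering nothing else, and compare (apex − background)/(shaft − background) across all four at similar expression. Interpret the mutant's excess only if it survives the swap.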